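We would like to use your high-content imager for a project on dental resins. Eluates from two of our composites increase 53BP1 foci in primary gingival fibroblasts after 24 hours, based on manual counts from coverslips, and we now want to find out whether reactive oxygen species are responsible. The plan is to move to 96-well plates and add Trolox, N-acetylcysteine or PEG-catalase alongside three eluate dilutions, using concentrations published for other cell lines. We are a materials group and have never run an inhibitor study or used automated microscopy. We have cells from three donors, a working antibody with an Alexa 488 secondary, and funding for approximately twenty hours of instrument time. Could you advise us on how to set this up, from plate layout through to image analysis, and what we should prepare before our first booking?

Start with a one-donor pilot testing each antioxidant alone, since published doses may themselves damage DNA and hide protection. This varies with cell type and assay, so check which doses leave your foci at vehicle levels after the full incubation. Try Trolox at 50 to 200 µM, neutralised N-acetylcysteine at 1 to 5 mM and PEG-catalase at 100 to 500 U/mL. N-acetylcysteine also binds methacrylates, so its rescue alone won't prove oxidative damage.

Use one black, optical-bottom plate per donor, seeding 5,000 cells per inner well. Pretreat for an hour (longer for PEG-catalase), randomising triplicates and including vehicle, antioxidant-only, eluate-only and peroxide controls.

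Image at 40×, segment DAPI-stained nuclei and count foci in 300 per well with fixed settings. Donors are your replicates.

Allow four hours for setup, ten for imaging and six for repeats. Bring your plate map and stained pilot, including no-primary wells to check resin fluorescence.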